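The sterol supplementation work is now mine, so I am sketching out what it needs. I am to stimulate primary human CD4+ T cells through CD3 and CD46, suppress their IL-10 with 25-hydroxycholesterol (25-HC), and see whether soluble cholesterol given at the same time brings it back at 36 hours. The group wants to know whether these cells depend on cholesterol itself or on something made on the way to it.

I should measure SREBP-2 target transcripts in the very wells that receive both sterols. In T cells activated this way, soluble cholesterol supplied as SyntheChol with 25-HC restores those transcripts along with IL-10. I would have expected two SREBP-2 inhibitors to keep them down. Since repression lifts, a cytokine rebound cannot tell me that cholesterol was scarce or that its precursors are unnecessary, although supply may still contribute.

Each donor therefore gets vehicle, 2 µM 25-HC, cholesterol and the combination. At 36 hours I will save supernatants for IL-10 and lyse the cells for qPCR of LDLR, HMGCS1, FDFT1 and DHCR7, normalising to 18S and then to that donor's vehicle. Rescue with transcripts still low would make bypass likely.

I will use SyntheChol, so I expect recovery and should budget for the follow-up. That means 25-HC with cholesterol-free carrier, and 5 µM atorvastatin alone, with cholesterol, or with 250 µM mevalonate. I will order the primers now and hold any claim of shortage until I have the carrier and statin results.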